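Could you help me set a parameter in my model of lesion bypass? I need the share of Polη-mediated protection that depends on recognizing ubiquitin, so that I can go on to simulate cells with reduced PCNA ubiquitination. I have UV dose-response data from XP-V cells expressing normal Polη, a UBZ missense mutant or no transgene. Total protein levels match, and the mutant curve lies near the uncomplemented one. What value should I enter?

Measure rescue by Polη 1–511 fused to a nuclear localization signal before fixing that parameter. A missense UBZ can hinder chromatin accumulation and do more harm than an absent one, inflating your value. Add full-length Polη mutated in PIP2, which the fragment lacks, and blot chromatin from irradiated and untreated cells. Should the missense protein be depleted and protect less than the fragment, enter (PIP2 mutant − fragment)/(wild type − uncomplemented), using 37%-survival doses. Check for masking by disabling every PCNA-binding box in both new constructs. Simulate a range, since the fragment also loses regulatory sites.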